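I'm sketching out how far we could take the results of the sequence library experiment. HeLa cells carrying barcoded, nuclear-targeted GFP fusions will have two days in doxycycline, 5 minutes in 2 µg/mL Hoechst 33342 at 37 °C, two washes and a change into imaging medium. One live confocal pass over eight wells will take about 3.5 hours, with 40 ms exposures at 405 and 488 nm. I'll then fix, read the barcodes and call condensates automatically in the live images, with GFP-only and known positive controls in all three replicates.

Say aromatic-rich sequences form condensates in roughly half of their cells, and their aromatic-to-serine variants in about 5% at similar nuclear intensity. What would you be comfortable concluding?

Your caller responds to local green brightness, so I would ask what else could make nuclear spots. Hoechst can photoconvert to a green-emitting form, and illuminating stained DNA can stress cells. However, each field gets only a brief exposure in a single pass, even though the whole scan takes 3.5 hours. If staining, light or waiting generated the spots by themselves, the serine variants and GFP-only cells should show them too. These effects are very unlikely to produce 50% versus 5% among cells handled together.

Concentrated GFP also looks bright whether it sits in liquid droplets, aggregates or existing nuclear bodies. Aromatic-rich sequences could plausibly favour any of these, which limits claims about mechanism but leaves the sequence comparison intact. Similar nuclear intensity makes expression an unlikely explanation, and later fixation cannot alter the live images.

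I would be comfortable concluding that aromatic residues strongly promote nuclear condensate formation by these fusions in HeLa cells, with serine substitution reducing the positive fraction about tenfold at comparable expression. Here, condensates means visible concentrations of the protein. Claiming liquid behaviour or phase separation without cellular partners would need further experiments.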